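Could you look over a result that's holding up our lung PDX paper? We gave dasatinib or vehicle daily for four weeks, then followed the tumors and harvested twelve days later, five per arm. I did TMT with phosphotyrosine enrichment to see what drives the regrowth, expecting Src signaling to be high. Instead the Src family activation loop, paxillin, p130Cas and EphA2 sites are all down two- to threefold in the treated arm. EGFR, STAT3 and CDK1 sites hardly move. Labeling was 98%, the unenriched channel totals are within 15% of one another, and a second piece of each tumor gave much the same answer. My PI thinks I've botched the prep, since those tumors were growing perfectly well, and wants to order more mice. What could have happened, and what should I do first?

Your prep looks sound: poor handling wouldn't reproducibly single out dasatinib targets. The drug leaves plasma within hours, but after weeks of dosing these sites can stay low for one to three weeks, even in growing tumors. Consider:

1. Suppression has outlasted treatment, and regrowth may not need Src. This is my bet. Whether it reflects retained drug, adaptation or altered cell composition is uncertain.
2. Less likely, the tumors saw drug recently, through extended dosing, a terminal dose or a cohort mix-up.
3. The arms may be swapped, inverting your expected result.

First check dosing logs, tumor IDs and the channel map. Then blot coded pieces for pSrc, phospho-paxillin and their totals, measure tumor dasatinib by LC-MS, and check histology for stromal differences.

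If the records and blots hold, report persistent suppression and search your enrichment flow-through for regrowth drivers. Hold off on mice until then, when a washout time course would be the useful experiment.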